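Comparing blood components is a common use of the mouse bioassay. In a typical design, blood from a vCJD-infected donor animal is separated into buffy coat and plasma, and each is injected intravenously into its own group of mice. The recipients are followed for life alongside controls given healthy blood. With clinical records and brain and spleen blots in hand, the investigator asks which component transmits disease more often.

Blots alone can make plasma look misleadingly safe, because proportionally more of its cases are atypical. Abnormal prion protein may be detectable only by spinal cord immunohistochemistry, or be undetectable despite transmissible illness. Therefore, stain cervical, thoracic and lumbar cord from all recipients, including outwardly healthy old ones, and read brain and cord lesions blind against aged controls. Compare the components three times: using blot positives, adding mice with specific deposits, and adding suspected cases with only unexplained neurological signs or excess lesions. Otherwise negative mice without cord sections remain indeterminate.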